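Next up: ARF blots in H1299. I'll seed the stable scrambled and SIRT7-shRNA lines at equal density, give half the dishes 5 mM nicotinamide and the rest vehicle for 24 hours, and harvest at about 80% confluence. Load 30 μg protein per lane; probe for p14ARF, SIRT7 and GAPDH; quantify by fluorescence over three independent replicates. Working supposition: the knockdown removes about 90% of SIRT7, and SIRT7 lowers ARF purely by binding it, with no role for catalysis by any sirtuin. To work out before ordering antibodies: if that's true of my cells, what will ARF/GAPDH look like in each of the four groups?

Let's begin with what the fluorescence reports, which is the steady-state amount of p14ARF relative to GAPDH. H1299 cells express ARF and lack p53, so we should have a measurable baseline, and extra ARF will not trigger a p53-driven arrest. Under our supposition, ARF responds to how much SIRT7 protein is available to bind it. The shRNA removes most of that protein, whereas nicotinamide inhibits catalysis and leaves the protein in place.

Could nicotinamide disturb the binding anyway? It acts at the pocket that normally holds the nicotinamide portion of NAD+, reversing an early step of the reaction. To mimic knockdown, it would have to displace a large share of ARF or substantially deplete SIRT7. We have no particular reason to expect either, and the SIRT7 blot will show us any depletion.

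Could it move the ratio by another route? At 5 mM it also inhibits PARPs and feeds NAD+ synthesis, so small metabolic or growth effects are possible. To change our pattern, these would have to shift ARF or GAPDH about as much as losing 90% of SIRT7 does. That is unlikely over 24 hours at matched confluence, especially for a protein as abundant and long-lived as GAPDH.

If catalysis were responsible instead, effective inhibition would raise ARF in scrambled cells towards the knockdown level and add little in knockdown cells. An ineffective dose would also leave ARF flat, so a flat result would fit our model without proving it, but that does not alter the prediction.

Setting scrambled plus vehicle to 1, we expect scrambled plus nicotinamide to stay near 1, knockdown plus vehicle to be clearly higher, and knockdown plus nicotinamide to be higher by about the same amount. The size of that rise depends on how much ARF turnover SIRT7 controls, so a 90% knockdown does not imply a tenfold increase.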